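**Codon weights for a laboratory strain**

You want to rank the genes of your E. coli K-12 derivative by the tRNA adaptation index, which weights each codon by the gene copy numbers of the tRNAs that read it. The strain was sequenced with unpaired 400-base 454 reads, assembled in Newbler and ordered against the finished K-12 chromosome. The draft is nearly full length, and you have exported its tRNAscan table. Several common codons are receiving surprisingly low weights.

**Likely cause.** The copy numbers reflect the assembly. A draft like this holds only about half of K-12's 86 tRNA genes. Repetitive tandem arrays longer than a read break contigs and tend to disappear entirely, as do most tRNAs in rRNA operons. The loss is uneven across anticodons, so doubling every count will not repair the weights. Deeper sequencing of the same kind will not help either.

**Remedy.**

1. Run the same predictor on the reference.
2. Mark its tRNAs in rRNA operons and in repetitive arrays about a read long or longer.
3. Align the draft, and check that the absent genes lie at those loci and coincide with contig breaks.
4. If they do, calculate the weights from the reference copy numbers, and state that you assumed these loci are unchanged.
5. Investigate any isolated tRNA missing from unique sequence before changing its count.

If your question depends on this strain's own array sizes, obtain reads that span the arrays.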